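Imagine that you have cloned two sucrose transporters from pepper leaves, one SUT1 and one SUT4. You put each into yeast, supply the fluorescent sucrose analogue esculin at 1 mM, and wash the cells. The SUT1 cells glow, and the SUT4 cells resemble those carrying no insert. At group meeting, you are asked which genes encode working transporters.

Answer "only SUT1" and you may have discarded a perfectly good protein. You offered enough substrate for a high-affinity carrier, but SUT4 usually needs more.

Remember that v/Vmax equals S/(Km + S). Take 8 mM as an illustrative Km. Raising the substrate, S, from 1 to 8 mM takes you from about a tenth of capacity to half. When capacity is small, that can decide whether you see anything at all.

So repeat the experiment with 8 mM esculin at pH 5, and give the no-insert cells the same solution. Then ask whether 20 mM sucrose competes, keeping glucose and sorbitol as separate controls. Expect sucrose to remove perhaps half the signal, since its excess is modest, and the others to remove little.

These numbers are lightly tested, come from potato, and have not worked for every lab. Check your pepper protein at 1, 2, 4 and 8 mM against matched controls. Should it remain dark throughout, you still owe it a test with radiolabelled sucrose.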